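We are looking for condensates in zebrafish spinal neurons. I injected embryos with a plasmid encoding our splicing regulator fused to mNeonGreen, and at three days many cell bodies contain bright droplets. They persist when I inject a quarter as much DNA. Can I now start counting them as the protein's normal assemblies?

Counting now could credit your protein with droplets made by its tag. Though monomeric in vitro, mNeonGreen alone forms largely immobile foci in worm neurons, even at single copy, so reducing DNA or switching termini settles little. That evidence is limited and may not extend to fish, so check directly. Express unfused mNeonGreen, matching promoter, brightness, neurons and age. Then rebuild the fusion with monomeric EYFP (A206K), comparing both at similar, near-native levels. Trust the droplets if the tag alone stays diffuse, they survive the swap, and antibody staining agrees.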